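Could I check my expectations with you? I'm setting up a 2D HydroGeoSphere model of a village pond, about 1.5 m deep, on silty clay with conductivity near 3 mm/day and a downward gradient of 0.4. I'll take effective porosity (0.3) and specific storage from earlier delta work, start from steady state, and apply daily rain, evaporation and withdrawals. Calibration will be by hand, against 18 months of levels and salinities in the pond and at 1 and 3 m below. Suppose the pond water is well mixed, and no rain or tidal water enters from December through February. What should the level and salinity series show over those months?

The pond level should fall steadily and its salinity should rise, while salinity at 1 and 3 m below barely changes.

Taking the water first, seepage is 3 mm/day times 0.4, or 1.2 mm/day, which makes about 11 cm over 90 days. If I assume roughly 3 mm/day of evaporation, that removes another 27 cm. So I'd expect a drop of around 0.4 m, plus whatever people withdraw.

For the salt, seepage and withdrawals remove water at the pond's own concentration, so only evaporation concentrates it. Starting from 1.5 m with steep banks, I get a rise of roughly 20–25%, steepening slightly as the pond shrinks. Heavy withdrawals or sloping banks would increase that, because evaporation then acts on a shallower body of water. With flow directed downward, little salt should come back up from the bed.

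Below the pond, pore water moves at 1.2 divided by 0.3, or 4 mm/day, covering about 0.36 m in the season. Could the borrowed porosity mislead us there? Even at 0.2, the distance is only 0.54 m, so the winter's saltier water still falls short of 1 m, apart from perhaps a faint dispersed edge. Any slow trend at those depths would mostly reflect older water moving past. Pressure travels much faster than salt, so heads at both depths should decline through the season, probably with more lag at 3 m.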